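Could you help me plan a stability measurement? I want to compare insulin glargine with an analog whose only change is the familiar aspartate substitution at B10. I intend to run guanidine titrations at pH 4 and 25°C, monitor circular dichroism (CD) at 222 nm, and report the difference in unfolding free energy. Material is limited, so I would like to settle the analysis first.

Your CD plan is enough. I would ask for hydrogen exchange as well if you were anchoring a labile helix, because a diselenide that does so in glargine adds much less core protection than a two-state CD fit predicts. Your change is a known substitution at B10, in a stable helix, and practical experience is that the two methods agree there.

Prepare both proteins at the same concentration in the same buffer. Let each guanidine point equilibrate, check the denaturant concentration by refractive index, and subtract buffer blanks. Include enough points at either end to define the folded and unfolded baselines.

Fit each curve to a two-state model with ΔG(D) = ΔG(water) − m[D], where [D] is the guanidine concentration and m describes how steeply stability falls with it. Subtract the parent's ΔG(water) from the analog's and propagate the errors. Spend any spare protein on replicate titrations, and report that difference as your stability change.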